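Slice a heat-set pea protein gel made with calcium and you may find holes. The thickened mixture traps air, and heating enlarges the bubbles. These voids probably explain why the gel squashes easily, although a hardness test invites you to blame its protein network.

Plant breeders face a similar ambiguity. Arabidopsis families that stay tall under fungal attack look resistant, yet can harbour more fungus, probably because rapid development goes with both. In gel and plant alike, an unrecorded trait helps set the score.

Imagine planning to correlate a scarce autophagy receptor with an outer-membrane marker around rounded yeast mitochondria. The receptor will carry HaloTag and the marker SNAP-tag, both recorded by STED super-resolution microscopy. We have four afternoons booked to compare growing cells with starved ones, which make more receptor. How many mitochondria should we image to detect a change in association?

Before counting replicates, notice that the treatment changes signal strength as well. When an extra influence on a score differs between groups, replication only makes the misleading gap more precise. Abundance is our equivalent of air content or growth rate. Chance detection of a few molecules would depress correlation in growing cells, so starvation would seem to tighten the association.

That is a suspicion borrowed from yeast peroxisomes, where a scarce receptor can be visible by STED but too sparse to correlate, probably for this reason. Spend the first afternoon testing a different arrangement in growing cells. Put Halo, which labels more densely than SNAP, on the membrane marker and keep STED for it. Record the receptor as a GFP fusion by ordinary confocal imaging, accepting roughly 250 nm resolution. Its profiles should be stronger and more reproducible than the STED ones. If they are, calculate your sample size from the variation between independent cultures imaged that way.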